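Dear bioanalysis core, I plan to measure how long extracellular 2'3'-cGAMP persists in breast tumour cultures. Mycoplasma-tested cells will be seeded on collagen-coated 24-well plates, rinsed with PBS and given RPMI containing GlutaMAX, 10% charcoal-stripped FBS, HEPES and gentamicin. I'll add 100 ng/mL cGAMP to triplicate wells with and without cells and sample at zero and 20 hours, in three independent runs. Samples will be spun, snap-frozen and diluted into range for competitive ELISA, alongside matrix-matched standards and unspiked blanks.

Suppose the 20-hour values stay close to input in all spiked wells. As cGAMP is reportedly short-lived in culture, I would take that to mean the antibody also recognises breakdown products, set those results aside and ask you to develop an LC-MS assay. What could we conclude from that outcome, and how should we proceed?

A competitive ELISA responds to anything that reduces tracer binding to its antibody. An unchanged reading could therefore represent intact cGAMP, a cross-reacting product or interference from the medium. Interference is the weakest explanation, since matrix-matched standards and unspiked blanks should expose it. Secretion by tumour cells could mask some loss, but cannot explain the cell-free wells.

Cross-reactivity is possible, although it demands a coincidence. ENPP1, the main extracellular hydrolase, opens the ring and ultimately yields AMP and GMP. To hold readings near input, the products would have to compete about as well as the cyclic molecule. That is unlikely for mononucleotides, and a linear intermediate would have to both persist and bind almost equally well.

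The simpler possibility is that little breakdown occurred. cGAMP is chemically stable under culture conditions, so a short lifetime depends on active enzyme, often supplied largely by serum. Here, rinsing removes accumulated soluble enzyme, and the replacement serum is charcoal-stripped. That processing, with any associated heating, may reduce ENPP1 activity or deplete the zinc it requires, which RPMI does not supply as a formulated ingredient. Breast tumour cells also vary widely in their own ENPP1 expression. No well is known to contain active hydrolase, so a perfectly specific antibody could give exactly the proposed result. LC-MS would then confirm the same persistence at considerable cost.

The results should be kept and provisionally read as little net loss over 20 hours in this particular medium. Real persistence seems considerably more likely than cross-reactivity, although serum stripping is only a plausible cause, and extending the finding to other conditions would be risky. Two checks should precede any LC-MS development. First, digest cGAMP thoroughly with active recombinant ENPP1 and assay it in the same matrix, where loss of signal would argue strongly against recognition of products. Second, repeat the incubation with unstripped, unheated FBS alongside the stripped serum, to test whether serum choice explains the stability.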